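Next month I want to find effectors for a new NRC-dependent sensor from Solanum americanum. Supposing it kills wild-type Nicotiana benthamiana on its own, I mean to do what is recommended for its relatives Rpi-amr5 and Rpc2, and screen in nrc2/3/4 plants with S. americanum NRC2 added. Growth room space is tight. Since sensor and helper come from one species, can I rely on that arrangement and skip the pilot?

I can't. The arrangement works for those two sensors, but for mine it is only the first thing to try.

I would be assuming, to begin with, that my sensor kills by activating the resident helpers, as they do. To find out, I'll put it alone, next to empty vector, into wild-type and knockout leaves across several Agrobacterium densities. If the knockout dies too, replacing those three helpers is no cure. If only wild type dies, replacement is worth pursuing. Should dilution remove the death while preserving effector responses, a lower dose might be enough. I won't count on a new promoter, given that both relatives still kill under SaNRC4a.

I would also be assuming that a helper from the same species must be quiet. Yet Rpi-amr5 kills without an effector alongside S. americanum NRC3. I need to see healthy knockout tissue with my sensor plus the donor NRC2.

Healthy tissue could also mean that my helper construct does nothing. I'll therefore check that it supports death with a known sensor and effector pair.

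If it passes both checks, I'll co-deliver my sensor, 35S-driven NRC2 and single effectors into the knockout at OD600 0.2, and score on day three. Sensor plus helper without effector will go on each leaf. Every hit gets repeated with an unrelated sensor and the same helper, to show that it needs my receptor.

Even relatives differ in which helpers they can use, so an empty screen would be inconclusive and no reason to drop the gene. For another view, I'll co-express the sensor and my best candidates in susceptible S. americanum SP2271 at OD600 0.5 and score on day five.

The pilot takes far less room than a wasted screen. I'll give it the first tray.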